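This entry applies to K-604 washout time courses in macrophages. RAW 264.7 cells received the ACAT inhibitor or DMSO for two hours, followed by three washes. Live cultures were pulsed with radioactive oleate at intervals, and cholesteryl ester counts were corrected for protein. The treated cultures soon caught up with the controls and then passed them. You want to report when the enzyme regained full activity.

**Likely cause:** The pulse reflects both working enzyme and the cholesterol beside it. That cholesterol builds up during inhibition, so counts can reach control values while some ACAT is still blocked. Dividing by protein, triglyceride labeling or total cholesterol cannot correct a local surplus.

**Remedy:** Repeat the time course with solubilized enzyme and a fixed excess of cholesterol.

1. Harvest triplicate treated and DMSO wells before washing and 15–120 minutes afterward.
2. Lyse each in 75 µL of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.
3. Vortex 10 µL with 100 µL micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate). Chill for five minutes.
4. Shake with about 10 nmol albumin-complexed radiolabeled oleoyl-CoA for exactly ten minutes at 37°C.
5. Extract with chloroform:methanol (2:1), isolate cholesteryl ester by TLC, and count.
6. Report blank-subtracted counts per milligram as a percentage of time-matched DMSO.

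**Checks:** K-604 inhibition survives this preparation, so unwashed samples should show dose dependence. Verify linearity with time and protein. If overshoot persists, examine cholesterol saturation and enzyme abundance.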